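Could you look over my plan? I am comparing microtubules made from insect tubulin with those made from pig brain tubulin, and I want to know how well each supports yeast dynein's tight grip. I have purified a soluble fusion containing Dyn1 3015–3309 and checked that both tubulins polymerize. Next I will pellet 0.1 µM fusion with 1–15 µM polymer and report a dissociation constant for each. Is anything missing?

You would be reporting weak-state affinities as strong-state ones, because 3015–3309 aligns the stalk helices in the weak 89:82 register. Instead, graft Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, without flexible linkers. Alternatively, start four residues later, using 3019–3309 (85:82) with a K3077C/A3250C disulfide in non-reducing buffer. With polymer T in excess, fit fraction bound = Bmax × T/(Kd + T), extending your range below 1 µM with less fusion. Expect the graft to bind roughly ninefold more tightly, but that estimate is imprecise, so compare both constructs on each tubulin.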